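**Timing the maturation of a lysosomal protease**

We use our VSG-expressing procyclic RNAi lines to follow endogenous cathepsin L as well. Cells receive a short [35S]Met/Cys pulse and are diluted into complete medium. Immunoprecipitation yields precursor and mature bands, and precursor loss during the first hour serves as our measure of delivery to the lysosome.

1. Compare chases with and without cycloheximide at 0, 5, 10, 20 and 30 minutes, because labeling can persist after dilution and conceal precursor loss. Evidence for endogenous proteins is thin.
2. Sum all forms of the protease, since processing alone cannot increase total label.
3. If the drug-free total rises, adopt the lowest dose that prevents this, testing 10–100 µg/mL final. If it is flat, omit the drug, which might alter trafficking.
4. Premix any drug into the warm chase medium for every culture, so incorporation ends at time zero.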